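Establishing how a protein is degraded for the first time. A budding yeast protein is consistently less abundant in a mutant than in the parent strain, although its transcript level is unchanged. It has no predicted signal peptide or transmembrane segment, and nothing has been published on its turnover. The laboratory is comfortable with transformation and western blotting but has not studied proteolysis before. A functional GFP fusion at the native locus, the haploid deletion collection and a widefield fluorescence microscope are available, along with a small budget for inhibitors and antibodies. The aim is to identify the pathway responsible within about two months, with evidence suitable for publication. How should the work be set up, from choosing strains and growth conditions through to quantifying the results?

I would use cycloheximide chases to confirm faster degradation, then test the proteasome, your likeliest candidate, against the vacuole.

1. Make pdr5Δ (for inhibitor retention) and pep4Δ derivatives of both tagged strains. Grow in YPD at 30°C to OD600 0.5, unless the phenotype requires other conditions.
2. Add 100 to 250 µg/ml cycloheximide and collect 2 OD units at 0, 15, 30, 60 and 120 minutes. Extract with NaOH/TCA and blot for GFP.
3. Repeat in pdr5Δ cells pretreated for 30 minutes with 50 to 100 µM MG132 or DMSO, and in pep4Δ cells. Confirm inhibition by blotting for ubiquitin.
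4. If MG132 stabilises the protein, confirm with a proteasome mutant such as cim3-1, then test ligase deletions, starting with ubr1Δ, san1Δ and doa10Δ. If pep4Δ does, check that the rescued protein accumulates inside CMAC-stained vacuoles, then test atg1Δ and vps4Δ. Even strong pep4Δ rescue may be indirect, possibly through altered nutrient signalling, so if the protein stays cytoplasmic, report its loss as Pep4-dependent and leave the site unresolved. Complement any hit.
5. Quantify three biological replicates on unsaturated blots, normalise to total protein and time zero, and report fitted half-lives with confidence intervals.

Allow three weeks for strains and five for experiments. Keep blots uncut, since Pep4-dependent free GFP indicates vacuolar delivery, whereas a shifted full-length band in pep4Δ may mean altered modification upstream of degradation (test for phosphorylation with phosphatase). Verify the key result with a small tag.

If decay looks identical, try a promoter shutoff, because cycloheximide can suppress autophagy, before investigating reduced translation.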